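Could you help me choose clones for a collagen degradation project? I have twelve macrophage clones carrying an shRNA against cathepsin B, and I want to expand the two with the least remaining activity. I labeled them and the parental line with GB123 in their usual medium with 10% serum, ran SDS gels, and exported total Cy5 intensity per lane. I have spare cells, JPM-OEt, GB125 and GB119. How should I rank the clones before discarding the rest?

Your lane totals combine probe that reacted with cathepsins and probe associated with albumin from the serum. Non-quenched Cy5 probes can label albumin without using the warhead, and that fluorescence survives SDS-PAGE. Knockdown will not remove it, so totals understate the loss of activity and may favor whichever clone was washed best. Keep all twelve until you have done the following.

1. Pretreat parental cells and each clone for one hour with 50 µM JPM-OEt or 0.1% DMSO. This reveals which signals require protease activity.
2. Add 1 µM GB123 or the nonreactive amide GB125 for four hours, each with and without inhibitor. GB125 reveals which signals appear without a warhead. Include cells given vehicle alone.
3. Wash all samples identically, load equal protein with a parental reference on every gel, and scan the full length without saturation.
4. Check the pattern. Vehicle should be blank. Both GB123 and GB125 should give a strong band near 66 kDa that persists with inhibitor. This does not by itself suggest swapped reagents. GB123 should also show cathepsins B and L at roughly 24–35 kDa.
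5. Accept only bands that JPM-OEt suppresses and GB125 leaves unlabeled. If GB125 marks anything of cathepsin size, investigate first. Confirm the cathepsin B position by immunoblot.
6. Integrate that band alone, subtract local background, and calculate remaining activity as clone signal divided by parental signal. This change matters most. Repeat with independent cultures and expand the two lowest clones.

I would not rank with quenched GB119. Its albumin band is weak, but it reports mainly cathepsin L and could miss your target.

The albumin evidence is qualitative, with no established intensity ratio, so do not subtract a fixed percentage from your exported totals. A reasonable check on the upper band's origin is to run probe incubated in complete medium without cells.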